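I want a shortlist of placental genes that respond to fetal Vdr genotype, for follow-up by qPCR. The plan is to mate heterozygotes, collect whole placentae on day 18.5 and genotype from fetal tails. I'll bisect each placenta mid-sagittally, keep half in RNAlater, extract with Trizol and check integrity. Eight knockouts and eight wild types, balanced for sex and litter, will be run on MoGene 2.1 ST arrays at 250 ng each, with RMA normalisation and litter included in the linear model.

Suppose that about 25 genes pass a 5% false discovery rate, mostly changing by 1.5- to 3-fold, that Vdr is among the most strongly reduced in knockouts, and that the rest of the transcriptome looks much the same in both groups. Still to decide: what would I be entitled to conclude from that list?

Each placenta will carry some decidua from its heterozygous mother, so the knockout samples won't be entirely free of wild-type Vdr transcript. To obscure the comparison, that tissue would have to supply much of the relevant signal. Decidua is a minor part of the placenta at day 18.5, its genotype is the same in both groups, and Vdr ranking among your strongest reductions shows that the fetal difference comes through. Some fold changes may be dampened, but this shouldn't create false hits.

Linkage is also worth a look. If the targeted allele came from a different strain, flanking chromosome 15 variants travel with it and could alter nearby genes' expression or probe binding. That could explain a few entries, but hardly a list spread across the genome, so just flag hits near Vdr.

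You can conclude that these roughly 25 genes are good candidates for responding to fetal Vdr genotype in whole late-gestation placenta, with a shared maternal background and perhaps one or two false discoveries. The overall effect looks modest, although small or cell-restricted changes could be missed. The list doesn't establish direct VDR targets or altered placental function, but it is the shortlist you wanted. Go ahead with qPCR, ideally in independent placentae.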